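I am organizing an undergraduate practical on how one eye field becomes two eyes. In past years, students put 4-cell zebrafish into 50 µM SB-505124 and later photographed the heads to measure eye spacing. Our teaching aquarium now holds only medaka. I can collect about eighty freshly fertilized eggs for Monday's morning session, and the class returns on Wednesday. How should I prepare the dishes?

Move Monday's treatment to the afternoon. Medaka given this drug while still cleaving are liable to fall apart, leaving your students no heads to measure. Keep the eggs at 28 °C until they look like blastulae, around 6–8 hours after fertilization. Then give each dish 7.5 µM, which is 3 µL of 10 mM stock in 4 mL, and leave it until Wednesday. Expect frequent cyclopia, missing somites and badly malformed nervous systems. The recipe has had little testing across strains, so rehearse it beforehand beside a solvent-only dish.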